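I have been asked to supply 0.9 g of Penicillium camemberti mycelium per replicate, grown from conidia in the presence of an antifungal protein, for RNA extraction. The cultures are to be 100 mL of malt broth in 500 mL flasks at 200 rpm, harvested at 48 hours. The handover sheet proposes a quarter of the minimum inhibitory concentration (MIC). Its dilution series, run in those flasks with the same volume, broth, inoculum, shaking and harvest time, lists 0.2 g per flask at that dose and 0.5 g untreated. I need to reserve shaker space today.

Before I count flasks, I should check where the MIC came from. If it came from static microplates, I could not trust a modest fraction of it. An antifungal protein added at inoculation can stop growth in strongly shaken flasks at around a sixtieth of the plate value, and leave almost nothing at half that dose, even with richer broth and more conidia. I would then titrate in the final vessel to well below MIC/100, or briefly treat pregrown mycelium if the question concerned the acute response.

Here, though, the dilution series was run in the very flasks and conditions I will use. There is no change of format, and the yield at the proposed dose has already been weighed. Another pilot would only repeat that work, so I will use MIC/4 as written.

Dividing 0.9 g by 0.2 g gives 4.5, which rounds up to five treated flasks per replicate. The control needs two. I will reserve seven positions per replicate and record the harvest weights as usual.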